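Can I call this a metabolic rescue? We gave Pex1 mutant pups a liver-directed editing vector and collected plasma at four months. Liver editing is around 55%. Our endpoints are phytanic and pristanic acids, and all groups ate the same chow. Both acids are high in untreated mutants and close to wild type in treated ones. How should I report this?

Compare the treated animals with both control groups, just as you were inclined to. Report (untreated − treated) / (untreated − wild type) for each acid, with a confidence interval.

That reading can mislead with C26:0-lysophosphatidylcholine, which depends on phospholipid turnover and possibly on uncorrected tissues, and can stay high for months in a recovering liver. Your two acids derive from the diet and are cleared largely by liver peroxisomes, so their plasma levels should follow liver correction. Go ahead and report rescue of phytanic and pristanic acid metabolism.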